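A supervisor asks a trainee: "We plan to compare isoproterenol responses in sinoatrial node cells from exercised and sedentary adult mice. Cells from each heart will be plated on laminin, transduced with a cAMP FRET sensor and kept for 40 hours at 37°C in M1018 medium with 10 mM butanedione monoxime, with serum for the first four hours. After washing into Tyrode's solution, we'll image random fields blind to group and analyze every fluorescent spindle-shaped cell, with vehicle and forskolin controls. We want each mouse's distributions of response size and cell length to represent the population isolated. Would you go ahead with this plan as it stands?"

I'd start with how many of the isolated cells reach the microscope. A mouse sinoatrial node yields perhaps hundreds to a few thousand usable myocytes, and each must attach, survive 40 hours, express the sensor and stay spindle-shaped to be counted. My figures are guesses, but if 70% attach, half of those survive with their shape intact and 80% of those express, we analyze under 30% of the starting population. That would be harmless if losses were random, but size and damage during isolation could easily affect survival, and exercise may alter both. Selection on that scale could rival a training effect of 10 or 20%. Adult myocytes also retract their ends in culture, and losing 10 µm from a 100 µm cell would be a comparable shift.

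The other risks look smaller. Butanedione monoxime has off-target effects at 10 mM, but its acute actions largely reverse within minutes of washing. The brief serum exposure ends 36 hours before imaging and is shared by both groups. Vehicle reveals drift, and forskolin shows whether a weak responder has a working sensor. Blinding and random fields prevent us from choosing favorable cells, but they only sample fairly from whatever remains.

Imaging much earlier isn't a simple fix, because the sensor needs a day or so to express. We can, however, measure length immediately and follow what happens to each cell.

So I wouldn't go ahead unchanged, because there is a substantial risk that the distributions would describe a selected, remodeled subset. I'd first run a few mice from each group on gridded dishes, photographing cells as they settle, before any medium change, and relocating them at 40 hours. If most are analyzable and their lengths hold, the plan can proceed. If losses are heavy or depend on length or group, we should limit the claim to surviving cultured cells, since the responses of the missing ones can't be recovered.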